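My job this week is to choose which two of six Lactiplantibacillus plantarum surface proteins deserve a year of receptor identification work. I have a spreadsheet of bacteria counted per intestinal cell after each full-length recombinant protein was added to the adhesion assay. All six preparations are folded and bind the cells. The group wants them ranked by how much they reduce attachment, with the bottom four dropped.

That ranking could discard our best candidate. Any of these proteins might rebind the bacteria and fasten them to the cells, enough to turn inhibition into a tenfold increase. Folding and host binding do not exclude this, so I cannot yet treat a high or unchanged count as a negative.

I will first stain intact bacteria with each protein and compare them with antibody-only controls by flow cytometry. Nonbinders can keep their existing scores. For each binder, I will express the predicted ligand-binding domain alone, trimming until it leaves bacteria unstained but still binds intestinal cells.

Each fragment then goes on a plate beside its full-length parent and an irrelevant protein, for an hour with bacteria at 0.1–10 µg/ml, or more if needed for saturation. I will rank the valid competitors by 100 × (1 − R), where R is bacteria per cell relative to the control.

A candidate whose parent raises adhesion while its fragment lowers it stays in contention. The shortlist will remain provisional without genetic confirmation, because paralogs can share binding sites.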